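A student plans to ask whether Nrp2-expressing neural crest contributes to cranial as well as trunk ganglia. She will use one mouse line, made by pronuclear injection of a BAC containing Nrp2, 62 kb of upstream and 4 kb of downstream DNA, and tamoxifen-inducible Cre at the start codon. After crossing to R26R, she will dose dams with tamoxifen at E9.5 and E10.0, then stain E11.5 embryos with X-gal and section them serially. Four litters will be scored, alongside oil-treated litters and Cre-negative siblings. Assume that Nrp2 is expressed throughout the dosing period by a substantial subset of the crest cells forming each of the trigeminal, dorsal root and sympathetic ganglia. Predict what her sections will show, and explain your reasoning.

She should find blue cells scattered among unlabelled cells in the trigeminal, dorsal root and sympathetic ganglia of tamoxifen-treated embryos carrying Cre and the reporter. Cre-negative siblings should be unstained, and oil-treated embryos should show few or no blue cells.

Tamoxifen activates Cre in cells expressing the transgene for roughly a day after each dose. Recombination permanently switches on lacZ, which their descendants inherit. Since Nrp2-expressing crest contributes to all three ganglion types during this window, all three should be labelled. Staining will be mosaic because recombination is incomplete, some crest cells lack Nrp2, and many trigeminal neurons come from placodes.

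A randomly inserted transgene could depart from normal Nrp2 expression. However, a BAC carrying the whole gene and 62 kb of upstream DNA retains extensive regulatory sequence and is fairly well buffered against its insertion site. Modest differences would alter the proportion labelled, whereas overturning this prediction would require silence throughout one ganglion's precursors, which is unlikely. Her sections should support a contribution to both cranial and trunk ganglia.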